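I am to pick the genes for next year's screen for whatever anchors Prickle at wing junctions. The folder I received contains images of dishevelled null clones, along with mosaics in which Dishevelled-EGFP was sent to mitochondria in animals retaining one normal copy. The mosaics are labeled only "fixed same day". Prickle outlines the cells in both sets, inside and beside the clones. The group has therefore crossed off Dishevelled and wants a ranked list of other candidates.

The whole list depends on that exclusion, and I cannot support it yet. Prickle can stay junctional in a null while falling off after sudden Dishevelled removal. It can also reattach within an hour, so "same day" tells me too little. Nor do the normal copy and the adjacent cells guarantee an undisturbed reference, since sequestration can act dominantly and spread. We might spend a year seeking an anchor we already have.

First comes a properly timed repeat. I will rear the flies at 18°C to limit leakage, give 90 to 120 minutes at 38°C and fix immediately, then hourly. Going beyond two hours risks killing the pupae. I need uninduced animals, heat alone and the nanobody without its target. At each time I will ask both whether Prickle is on membranes and whether it is polarized.

Next comes position. Using one small circle placed away from membranes, I will record cytoplasmic intensity in successive cells on either side of each clone, then average per wing. I expect any spread to run distally, and will use only cells at baseline as references.

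I will run this with zero, one and two endogenous copies, staining for the untagged protein's location because a blot cannot show that it still works. Dominance rests on one scaffold in one tissue at one dose, and two copies might buffer it.

Then I will photobleach partners, including Frizzled and Flamingo, which need not respond together. Multiplying prebleach intensity by (1 − normalized recovery plateau) gives each stable amount.

Finally, I will confirm with protease cleavage, timing its recovery separately, and check total partner levels, E-cadherin and the cytoskeleton for degradation or wider damage.

If early release appears, Dishevelled goes back on the list, and the screen must distinguish retaining Prickle from returning it to membranes.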